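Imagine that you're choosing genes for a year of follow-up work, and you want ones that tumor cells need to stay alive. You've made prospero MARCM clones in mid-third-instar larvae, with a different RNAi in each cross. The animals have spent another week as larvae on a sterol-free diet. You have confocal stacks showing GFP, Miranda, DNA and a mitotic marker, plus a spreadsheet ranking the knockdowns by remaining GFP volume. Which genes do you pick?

You're tempted to take those with the least green. But after a week, these neuroblasts are slipping into something like quiescence, and many stop showing GFP while Miranda still reveals them. Your top hit might leave every tumor cell alive.

So redo the ranking. Open Miranda alone, go through the whole cord, and find the clusters of excess neuroblasts that touch in three dimensions. Count all their cells, even where nothing is green. Leave out the lone neuroblasts that occupy the same sites in controls matched for age and food.

Next, divide the green cluster neuroblasts by the total. If you get one half, a GFP count would miss half the tumor. Work this out for every RNAi, because each could affect labelling differently.

Shortlist genes whose knockdown lowers the Miranda count. Then add a three-day sample to separate failed growth from actual loss, and assay death and differentiation directly.

Remember that lineage tracing hasn't independently confirmed this way of assigning clones. Check that your young clusters are fully green and that uninduced cords contain none.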